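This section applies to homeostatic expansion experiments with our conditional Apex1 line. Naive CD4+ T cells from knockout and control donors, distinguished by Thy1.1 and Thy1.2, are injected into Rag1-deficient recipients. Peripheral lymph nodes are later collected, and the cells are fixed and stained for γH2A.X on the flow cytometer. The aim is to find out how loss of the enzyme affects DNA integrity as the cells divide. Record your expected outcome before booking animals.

The usual first move is to treat controls as the negative population and look for a brighter knockout. Here that can make a good experiment look like a sample swap. Expect bright controls and dimmer knockouts, even though the knockouts carry more lesions.

1. Record four predictions for the knockout: weaker γH2A.X, fewer divisions, more abasic sites and more apoptosis. Apex1 creates strand breaks during repair, so deleting it plausibly removes a trigger for the stain. It also leaves fewer vigorously cycling cells.
2. Include naive and activated wild-type references. Nearly all healthy cells turn positive within about two days of activation, so setting a negative gate on them hides real signal.
3. Inject dye-labeled donors at 1:1 and harvest between days five and nine. For each recipient, calculate R = knockout intensity / control intensity. Sharing a host removes variation between animals. R should be under one.
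4. Obtain R again for matching dye peaks and DNA content. A return to one suggests that cycling explains the difference. A persistently low value favors reduced repair signaling without proving it.
5. Sort a parallel cohort by genotype and division on days four to five, and assay its DNA with an aldehyde-reactive probe. Never omit this, because γH2A.X does not count uncut abasic sites. Look for the largest excess at three or more divisions.
6. Measure annexin V and cleaved caspase-3 near day five. Increased death and plentiful lesions identify a dim population as one whose repair has failed.
7. Add Apex1 back to establish cause. Full-length and redox-dead proteins should rescue growth and remove lesions. Endonuclease-dead protein should do neither.

This expectation has a small evidence base, and results elsewhere vary, so verify R in your first cohort. Do not carry it over untested to other cell types, drug treatments or later repair defects, where lingering breaks can increase staining.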